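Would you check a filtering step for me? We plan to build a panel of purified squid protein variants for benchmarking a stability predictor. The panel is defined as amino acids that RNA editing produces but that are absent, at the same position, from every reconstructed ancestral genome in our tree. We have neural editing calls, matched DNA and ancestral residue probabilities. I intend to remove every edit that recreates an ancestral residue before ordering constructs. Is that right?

Go ahead and remove them. Your panel is defined by residues absent from the reconstructed ancestors, so an edit that recreates one is ineligible whatever its effect on the animal.

The same filter causes trouble when someone wants to measure how much editing is adaptive and dismisses restoring edits as compensation. An ancestral G shows only that G was once tolerated. That person should keep the sites and examine substitutions to G, checking sensitivity to species and ancestral editing calls because labs' findings diverge. Your benchmark draws no conclusion about the evolutionary value of editing.

Use the matched DNA to confirm that each candidate is a genomic A, so that polymorphisms do not slip in as edits. Translate the edited codon and compare the product with the residue at every ancestral node. Make the comparison between amino acids, since different codons can encode the same one. Set a probability threshold beforehand, and put aside positions where the reconstruction is too ambiguous to establish absence.

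Record the tree and threshold with the panel, and order constructs for the variants that pass.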